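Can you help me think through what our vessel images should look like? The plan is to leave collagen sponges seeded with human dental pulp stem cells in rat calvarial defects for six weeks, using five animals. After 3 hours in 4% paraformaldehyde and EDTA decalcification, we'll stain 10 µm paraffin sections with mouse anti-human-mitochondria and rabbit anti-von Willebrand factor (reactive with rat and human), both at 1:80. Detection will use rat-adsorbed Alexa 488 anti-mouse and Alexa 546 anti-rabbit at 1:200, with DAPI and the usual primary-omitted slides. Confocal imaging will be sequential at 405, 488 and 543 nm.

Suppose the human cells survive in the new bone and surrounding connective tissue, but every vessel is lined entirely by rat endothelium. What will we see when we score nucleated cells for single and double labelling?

The mitochondrial antibody marks human cells, while von Willebrand factor marks endothelium of either species. A cell needs to be both human and endothelial to carry both labels, and your scenario contains none.

Could background or bleed-through create convincing doubles? Sequential excitation with suitable emission windows separates Alexa 488 and 546 well. Autofluorescence here comes mainly from red cells and matrix, neither of which you would score as a nucleated cell, and it also appears on your primary-omitted slides. It is unlikely to imitate punctate mitochondria within an endothelial cell.

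You will therefore see green-only human cells, with granular cytoplasmic staining, in the new bone and connective tissue, and vessels lined by red-only rat endothelium. Other host cells will show DAPI alone. Some green cells may lie against vessel walls, but in single optical sections they will have their own nuclei outside the red lining. Your counts will show two singly labelled populations and essentially no double-labelled cells.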